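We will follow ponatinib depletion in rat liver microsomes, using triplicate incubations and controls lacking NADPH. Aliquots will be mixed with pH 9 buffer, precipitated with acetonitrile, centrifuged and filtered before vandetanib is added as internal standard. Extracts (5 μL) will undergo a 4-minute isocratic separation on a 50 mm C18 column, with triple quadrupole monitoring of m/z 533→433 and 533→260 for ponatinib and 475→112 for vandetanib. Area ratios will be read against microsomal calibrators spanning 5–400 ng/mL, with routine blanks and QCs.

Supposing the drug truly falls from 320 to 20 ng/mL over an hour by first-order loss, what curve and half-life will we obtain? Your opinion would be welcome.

Going from 320 to 20 ng/mL is four halvings in an hour, so I'll follow an aliquot and see whether anything bends that line.

In the incubation, ponatinib is partly free and partly bound to microsomal membranes. When I sample it, the pH 9 buffer may not stop the enzymes completely, but acetonitrile will. A delay of 30 seconds would cost only about 2% at the full reaction rate, and a consistent delay would barely affect the slope.

Acetonitrile then releases the bound drug, so I measure total remaining parent. Some may stay in the pellet or filter, and vandetanib is added too late to track it. However, the microsomal calibrators undergo the same losses, and a constant fractional loss cannot change a half-life. Saturable binding could steepen the tail, but it is unlikely in an acetonitrile-rich extract and would show in the low QCs. Protein content stays constant over the hour, so ion suppression should also be similar throughout.

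The metabolites travel into the extract too, and the calibrators don't contain them. The N-desmethyl product at m/z 519 and oxygenated products at 549 are rejected by the first quadrupole. An N-oxide could, though, lose oxygen in the source and be counted as parent if it coeluted in this short run. As a rough estimate, if a fifth of the lost drug became N-oxide and 2% of that appeared as parent, it would add about 1 ng/mL to the final 20, lengthening the half-life by only 2%. A serious distortion would need coelution plus around ten times that contribution, which is unlikely with ordinary electrospray conditions.

I expect an exponential curve reading about 320, 160, 80, 40 and 20 ng/mL at 0, 15, 30, 45 and 60 minutes, all within the calibrated range. The natural-log plot should be straight, with a slope near −0.046 per minute and a half-life of about 15 minutes, while the controls lacking NADPH stay essentially flat.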